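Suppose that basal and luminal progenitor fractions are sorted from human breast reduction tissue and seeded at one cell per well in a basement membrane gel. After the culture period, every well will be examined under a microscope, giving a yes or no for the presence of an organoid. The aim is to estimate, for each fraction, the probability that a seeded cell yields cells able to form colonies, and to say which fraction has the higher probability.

The usual estimate is organoids divided by wells seeded, and its flaw is that it assigns zero to every blank well without testing any.

A founder leaves a well with two properties: whether anything is visible, and whether it contains colony-forming cells. Let v be the fraction of wells with a visible structure. Let a be the fraction of those that give colonies on replating, and b the fraction of blank wells that do. Adding the two routes to a positive well gives the frequency we want:

f = va + (1 − v)b.

Inspection reports v. Treating that as f amounts to assuming that a is near one and b near zero. When most wells are blank, even a modest b matters. Extra plates only make v more precise, and blinding reveals nothing about b.

Nor need the error cancel between populations. In week-long Matrigel cultures of adult mouse mammary cells, inspection finds about half the positive CD61+ luminal wells but most basal ones, making similar frequencies look different. Whether human cells behave this way isn't established, so the terms must be measured for each fraction.

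1. Score a pilot set of wells from both fractions by eye.
2. Dissociate every pilot well separately, blanks included, and replate it in a colony assay suited to human breast cells.
3. Pair each colony result with its visual score, and calculate a, b and f for each fraction.
4. Note wells giving a single colony, which could come from an undivided founder.
5. Calculate output per positive clone, correcting for dilution, and give its median and distribution separately. The quantity f says nothing about how productive a positive clone is.

If the readouts agree closely in both fractions, use inspection. If the blank wells change the comparison, replate the main experiment and take f as colony-yielding wells over assayed wells. Without the pilot, report v only as visible organoid formation.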